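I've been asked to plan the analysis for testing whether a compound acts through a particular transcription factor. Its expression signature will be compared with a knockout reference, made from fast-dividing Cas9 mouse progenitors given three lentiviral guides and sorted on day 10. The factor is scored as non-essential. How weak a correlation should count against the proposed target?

Any cutoff assumes a sound reference, and mine is one snapshot taken well after the perturbation. Turnover and adjustment can empty such a picture. Microbiologists who analyse an already brown culture can miss the pigment's short-lived precursor and pick the wrong pathway.

My short-lived quantity might be the knockout signature, perhaps diluted by functional cells or damped by compensation. The correlation would sink, and I could reject a compound that works as proposed.

Sorted pools can respond strongly on days 3–5 and look normal by day 7, whatever the fitness score. Labs disagree on this, so I'll check. I'll request a day-4 reference, plus days 3 and 5, each with controls, and set no cutoff until fold changes agree across guides and adjacent days.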